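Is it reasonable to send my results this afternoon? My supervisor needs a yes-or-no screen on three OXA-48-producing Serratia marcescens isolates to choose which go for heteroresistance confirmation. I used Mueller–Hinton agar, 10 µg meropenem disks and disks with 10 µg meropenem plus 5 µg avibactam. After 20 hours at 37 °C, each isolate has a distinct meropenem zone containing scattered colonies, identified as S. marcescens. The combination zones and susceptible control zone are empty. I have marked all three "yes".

**Best answer:** What a rushed report can get wrong is the negatives. In OXA-48-like producers, a zone that looks empty overnight may contain colonies by 40 hours, so it remains undetermined until then. You have no empty meropenem zones among your isolates. All three already show colonies, and another day could not undo that. Send your results today, working through these steps.

1. Record the medium, disk contents, temperature and reading time. Note that the susceptible control zone was clear.

2. Measure the diameters now and interpret them under your laboratory's usual rules, including those for inner colonies. Susceptibility categories always come from the standard-time reading.

3. Count the colonies within each zone and photograph the plates. Your identification has already addressed contamination by another species, and the distinct zones separate these isolates from ones that grow right up to the disk and are simply reported as resistant.

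4. Describe the combination result. Colonies around meropenem alone, with none where avibactam is present, suggest that growth depends on an avibactam-sensitive enzyme. That fits OXA-48, even if the two diameters barely differ.

5. Enter each isolate as "screen-positive, colonies present at 20 hours". Put carbapenemase status in its own column, because producing the enzyme and forming inner colonies do not always go together.

6. Pick colonies promptly and compare their meropenem minimum inhibitory concentrations with those of the parent cultures. Avoid repeated subculture on drug-free agar, where resistance can fade.

7. Refer all three for population analysis profiling. The disk result cannot establish heteroresistance by itself, partly because local enzymatic destruction of meropenem might let cells grow within the zone.

Your supervisor asked which isolates deserve confirmation, and the plates have already answered that question.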